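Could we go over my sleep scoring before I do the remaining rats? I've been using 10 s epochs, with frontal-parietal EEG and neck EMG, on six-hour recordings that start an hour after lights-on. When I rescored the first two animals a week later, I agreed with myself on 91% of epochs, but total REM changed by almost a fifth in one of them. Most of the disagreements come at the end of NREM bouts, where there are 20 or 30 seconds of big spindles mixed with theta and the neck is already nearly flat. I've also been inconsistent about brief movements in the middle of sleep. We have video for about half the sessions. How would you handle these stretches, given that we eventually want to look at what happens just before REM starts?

I'd give those stretches their own label. Large spindles mixed with theta over a quiet neck are typical of the rat's intermediate, or transition, sleep. REM occupies so little of the recording that moving these epochs can shift its total considerably despite 91% agreement.

I'd use these rules:

1. Score transition when delta falls and theta appears while spindles persist. Note whether it ends in REM, NREM or waking, since failed entries make a useful comparison.
2. Start REM at the beginning of the first 10 s of continuous theta with atonia and no spindles.
3. Keep 10 s epochs for totals, but mark REM onset to the nearest second or two, using a spectrogram showing theta (6 to 9 Hz) and sigma (10 to 15 Hz).
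4. Flag EMG bursts with EEG desynchronisation lasting about 3 to 10 s as microarousals, and score longer ones as wake. Twitches without EEG change remain sleep.

Use the video to check these rules, then score from EEG and EMG alone so all sessions are treated alike. Rescore the first two rats blind, aiming for about 90% agreement on REM itself before continuing.

For the pre-REM analysis, align to both transition onset and REM onset, so you can see whether a result depends on the boundary.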